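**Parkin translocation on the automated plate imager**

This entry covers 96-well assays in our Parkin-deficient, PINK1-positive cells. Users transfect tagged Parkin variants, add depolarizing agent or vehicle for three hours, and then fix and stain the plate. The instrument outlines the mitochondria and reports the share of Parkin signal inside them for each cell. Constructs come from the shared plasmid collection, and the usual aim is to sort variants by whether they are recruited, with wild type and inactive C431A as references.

1. **Record whether each tag self-associates before laying out the plate.** Dimeric GST and oligomeric Ash let C431A accumulate on phospho-ubiquitin without the ubiquitination feedback that GFP or HA fusions require. The software cannot distinguish this from normal recruitment.
2. **Classify variants with one small or monomeric tag.** Otherwise, a dead enzyme may score as normal.
3. **Include wild type and C431A with both tag types.** Wild type moves either way, so only the mutant exposes the rescue. The evidence is from overexpression in one line, and these wells check it in ours.
4. **Add A320R to the self-associating mutant.** Disrupting phospho-ubiquitin binding should remove the enrichment.
5. **Analyze over 100 cells per condition on each of three independent plates, with vehicle wells.** This separates reproducible recruitment from background, although it does not demonstrate mitophagy.
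6. **For E2 screens, choose multivalent tags on purpose.** Ash-Parkin C431A traps transient partners fused to tetrameric Azami-Green as foci. Compare mitochondrial green intensity divided by total green intensity with and without depolarization, and treat hits as evidence of binding only.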